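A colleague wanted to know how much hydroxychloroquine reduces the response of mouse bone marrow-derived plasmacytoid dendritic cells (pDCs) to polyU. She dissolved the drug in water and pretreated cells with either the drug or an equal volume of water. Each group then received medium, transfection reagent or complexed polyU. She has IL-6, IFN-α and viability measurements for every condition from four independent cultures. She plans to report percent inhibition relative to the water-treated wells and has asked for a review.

Her comparison is appropriate, and she can go ahead.

The reference wells deserve suspicion when the inhibitor is a phosphorothioate oligonucleotide, such as IRS661, and is compared with a second oligo assumed to be inactive. The conventional 15-mer control for IRS661 can induce cytokines in mouse pDCs and increase their IL-6 response to polyU, making the antagonist look stronger than it is. Such experiments need an equimolar scramble, checked on every cytokine with and without agonist.

Here, the inhibitor is a small molecule and the reference is its solvent, water. There is no control oligo to inflate the reference response, and the drug has no sequence or backbone to match. The polyU is the intended stimulus and is present equally on both sides of the comparison.

She should complete the analysis in the usual way.

1. Confirm that the stimulated samples fall within each standard curve, and rerun any that exceed it at a greater dilution.
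2. Check that polyU raises both cytokines clearly above the medium and transfection reagent wells, since percent inhibition of a tiny response is unreliable.
3. Compare viability between drug and water, because cell loss would also reduce secretion.
4. Average the technical replicates within each culture.
5. For each cytokine, subtract that culture's unstimulated water baseline from both stimulated values.
6. Calculate inhibition as 1 − (corrected drug response / corrected water response), and multiply by 100.
7. Report the four culture-level values, their mean and a confidence interval, separately for IL-6 and IFN-α.

These estimates will answer her question at the dose she tested, using the wells she already has.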